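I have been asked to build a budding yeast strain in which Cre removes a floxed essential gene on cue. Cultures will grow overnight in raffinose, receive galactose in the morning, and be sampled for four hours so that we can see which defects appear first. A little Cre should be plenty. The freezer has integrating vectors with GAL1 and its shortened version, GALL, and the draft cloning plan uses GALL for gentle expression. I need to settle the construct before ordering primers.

Excision is permanent, so what matters most is how much Cre gets made overnight. Any cell that recombines then will have a head start on my time course.

GALL sounds safer because it is about 50-fold weaker when induced. Yet in raffinose it leaks more than full-length GAL1. Without glucose, Mig1 repression is gone and silence depends on Gal80 inhibiting Gal4. Complete inhibition needs two adjacent Gal4 sites, and GALL keeps only one of that pair, which is the probable explanation. I will start with single-copy GAL1 and check the choice as follows.

1. I will integrate each promoter driving the same fluorescent protein and verify that there is one copy. The reporter must have no degron, since rapid turnover would hide a trickle of expression.
2. I will measure steady-state fluorescence in both glucose and raffinose, with reporter-free cells in each medium. Raffinose decides the matter, because glucose masks the difference.
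3. I will measure fully induced GAL1 with its own reporter-free control, then calculate leak = (uninduced signal − matching autofluorescence) / (induced GAL1 signal − matching autofluorescence).
4. I will follow induction and shutoff in single cells with a separate, destabilized reporter, and take the tightest promoter that is fast, strong and uniform enough. GALL is doubtful here too, as it fluctuates and fades after about 1.5 hours.
5. I will maintain the finished Cre strain on glucose, then score the fraction already excised after the raffinose overnight and in a no-galactose control at four hours. Fluorescence cannot give me a recombination rate, and dark cells may still recombine occasionally.

If that fraction is too high, I will shorten the raffinose growth or add a second control on Cre activity, such as an estradiol-dependent fusion. If GAL1 makes too much Cre after induction, I will try a shorter pulse or a destabilized protein.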